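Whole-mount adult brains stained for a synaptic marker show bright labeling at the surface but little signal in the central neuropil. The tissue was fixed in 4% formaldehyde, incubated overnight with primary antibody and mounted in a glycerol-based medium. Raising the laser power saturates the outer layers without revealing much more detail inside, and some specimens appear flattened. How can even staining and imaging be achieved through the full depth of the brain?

Poor antibody penetration is the likeliest cause, compounded by compression and light scattering.

- Fix for about 20 minutes at room temperature, remove tracheae, and wash and block with 0.5% Triton X-100.
- Rock in primary for two to three days at 4°C, then secondary for two days, with long washes. If a bright rim persists, try labeling for longer with more antibody volume.
- Mount with spacers, about 150 to 200 µm for fly brains, and equilibrate in mountant overnight.
- Match the objective immersion to the mountant, and increase laser power gradually with depth.

To distinguish the causes, image from both sides. A persistently dark core with bright surfaces indicates poor penetration, whereas dimming that follows imaging depth is optical. For the latter, postfix, dehydrate, clear in xylene and mount in DPX.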